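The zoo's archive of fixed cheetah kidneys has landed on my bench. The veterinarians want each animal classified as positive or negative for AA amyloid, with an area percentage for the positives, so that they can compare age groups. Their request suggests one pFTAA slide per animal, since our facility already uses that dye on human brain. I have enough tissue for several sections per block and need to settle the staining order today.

I should verify pFTAA against independently identified deposits before calling any kidney negative. Oligothiophenes are not universal amyloid stains. Even within human prion protein amyloid, pFTAA labels A117V cortical plaques but can skip F198S cerebellar cores, lighting probable amyloid-β around them instead. That observation is narrowly based, and cheetah kidney may stain perfectly well, but our brain experience cannot establish it.

I'll start with representative blocks covering cortex and medulla. Consecutive sections will get thioflavin S, pFTAA and an amyloid A antibody that works in cheetahs. Our usual positive brain tissue goes in the same batch, so I can tell a bad run from deposits that the dye misses.

Most importantly, I'll map the thioflavin-positive, antibody-positive deposits first. Then I'll check whether pFTAA labels their interiors, because a glow nearby isn't agreement. If it reproduces them, I can screen the archive with it. If it doesn't, I'll use thioflavin with antibody confirmation. Either way, each animal's load will be 100 × confirmed deposit area / sampled kidney area.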